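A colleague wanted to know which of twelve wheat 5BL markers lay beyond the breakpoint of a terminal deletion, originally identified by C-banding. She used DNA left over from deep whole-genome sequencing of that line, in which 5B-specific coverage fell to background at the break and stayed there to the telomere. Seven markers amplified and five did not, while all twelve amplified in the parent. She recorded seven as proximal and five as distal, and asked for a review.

Her assignments are sound and can go into the map as written.

The time to doubt this reading is when the only evidence for a deletion is the appearance of the chromosome. A microscope shows that an arm is shorter, but PCR finds its template anywhere in the genome. If pieces of the missing segment survive somewhere, distal markers give bands and are called proximal. Wheat line 1AL6 has this trouble, since it retains some markers from well beyond its nominal breakpoint. That is why bins on 1AL are assigned with 1AL1 and 1AL3, and why losses should normally be checked for nesting across several lines.

Here, however, the very DNA she tested has been sequenced. Sequencing also samples the whole genome, so a surviving piece would have appeared as a stretch of restored coverage, wherever it was physically attached. There was no such stretch. The segment is really gone, and no further deletion lines are needed to interpret these bands. The seven amplifying markers are proximal and the other five are distal.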